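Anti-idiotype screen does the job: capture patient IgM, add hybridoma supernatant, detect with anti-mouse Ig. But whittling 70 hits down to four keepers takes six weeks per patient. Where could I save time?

The biggest saving is probably rejecting non-idiotype binders before you expand or clone anything, since many of those 70 will recognize shared IgM determinants and others may simply secrete mouse IgM.

If you aren't already, run the primary screen on parallel plates of patient IgM and pooled normal IgM, using 50 µL of supernatant each. Next day, test the patient-only hits against a few unrelated IgMs, including a matching light chain type. Previous patients' proteins make a good panel. Alternatively, preincubate supernatants in 10% normal human serum for 30 minutes to absorb common specificities. That saves plates, but validate it with old keepers and rejects first.

Some anti-human IgM capture sera bind mouse IgM even after adsorption on mouse Ig, so any IgM secretor can score. Check yours with irrelevant mouse IgM and no patient IgM. Switch to Fc gamma-specific, human-adsorbed anti-mouse IgG and confirm that this control reads at background. Protein G-HRP also ignores IgM, but can miss weak IgG hits and needs F(ab')2 capture because it binds intact capture IgG.

Bring your deciding assay forward too, such as staining patient tumor cells versus normal B cells with uncloned supernatant.

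Then clone only the best eight to ten, straight from the fusion wells, and freeze the other specific hits as insurance. Single-cell sorting or semisolid medium, with cloning supplement, gives testable clones in 10 to 14 days. Limiting dilution with an early check for single colonies also works. Run any second round alongside production.

That should get you to four keepers in about three to four weeks. If you already counterscreen early, repeated cloning is the likely bottleneck, so start there.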